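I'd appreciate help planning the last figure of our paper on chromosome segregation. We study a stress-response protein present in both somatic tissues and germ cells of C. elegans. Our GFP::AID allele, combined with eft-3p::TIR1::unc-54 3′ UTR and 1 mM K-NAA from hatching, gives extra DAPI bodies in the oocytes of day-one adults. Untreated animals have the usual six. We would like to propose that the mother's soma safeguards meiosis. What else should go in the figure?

The most important panel will show how much protein remains in the germ cells. Your driver is meant to be somatic, but it can cause strong germline depletion, probably because a little TIR1 is made there. A direct meiotic function would then look like a message from the soma. This has been shown for just one target under extended treatment, and findings elsewhere are mixed, so let your own measurement decide.

1. Cross in an independent germline marker of another color. Prepare tagged worms without TIR1 as the reference, and untagged worms with driver and marker as background.

2. Treat with 1 mM K-NAA from hatching and image day-one adults at fixed settings. Select the gonad's middle plane by the marker, and average GFP over about three distal regions. Also inspect the meiotic region, given your phenotype.

3. Calculate the fraction remaining as (test − background)/(reference − background). Do so for every driver you use.

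4. Measure each driver without auxin too. Both eft-3p and sun-1p can partly degrade targets unaided, so normalizing to untreated siblings can understate the loss.

5. Count DAPI bodies after germline-only depletion with sun-1p::TIR1. Extra bodies establish a germline role. Normal oocytes show that germline loss alone is insufficient, provided depletion is at least as deep as with eft-3p.

6. Count them after intestinal (ges-1p) and sheath (lim-7p) depletion. Verify that germline protein survives, and bear in mind that these drivers may reach other somatic cells.

7. Compare germline-restricted with whole-animal RNAi as an independent test.

Propose somatic protection of meiosis if a somatic driver produces the defect while germline GFP is measurably preserved. A negative result from verified germline depletion would strengthen that case. If you must submit with only the present data, say that depletion causes the defect and that its site of action remains open.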